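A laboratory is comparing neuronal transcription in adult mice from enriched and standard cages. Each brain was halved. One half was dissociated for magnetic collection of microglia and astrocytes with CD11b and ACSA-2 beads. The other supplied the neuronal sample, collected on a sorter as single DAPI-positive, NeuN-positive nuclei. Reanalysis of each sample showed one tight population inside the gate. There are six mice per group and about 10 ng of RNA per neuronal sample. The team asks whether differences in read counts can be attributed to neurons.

The neuronal samples were selected for carrying NeuN, a neuronal marker. What this means for the read counts follows from how material reaches the tube.

Suppose a suspension holds n neuronal particles and m others, collected with probabilities p and q. The contaminating share is then qm / (pn + qm). Since other cell types are plentiful in brain, purity depends on keeping q small.

When adult neurons are collected as the flow-through after a non-neuronal antibody cocktail, q is the chance that an unwanted cell escapes labeling and capture. That chance can be substantial for endothelial cells or oligodendrocytes. It is then worth checking markers and, where indicated, trying CD31 or anti-O4 beads. Laboratories have mixed results with that route, so anyone using it should test their own preparation.

Here, a nucleus that fails to take up label goes to waste. Endothelial and oligodendrocyte nuclei lack NeuN, and the singlet gate excludes most that are stuck to neuronal nuclei. Thus q is close to zero, consistent with the reanalysis. Extra depletion has no role, and the usual workflow applies.

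1. Prepare all twelve libraries with one low-input method suited to nuclear RNA, since 10 ng is well below the roughly 100 ng needed for standard preparation.
2. Balance the housing groups across library batches and sequencing runs.
3. Align the reads and count both introns and exons, because much nuclear RNA is unspliced.
4. Perform routine checks of depth, library complexity, sample clustering and cell-type markers.
5. Filter out barely expressed genes, normalize the counts, and fit a negative binomial model with housing and batch as terms and each mouse as one replicate.
6. Report fold changes with control of the false discovery rate.

The team can read the resulting differences as changes in the nuclear RNA of NeuN-positive neurons. The conclusion does not extend to neurons that lack NeuN, such as Purkinje cells.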